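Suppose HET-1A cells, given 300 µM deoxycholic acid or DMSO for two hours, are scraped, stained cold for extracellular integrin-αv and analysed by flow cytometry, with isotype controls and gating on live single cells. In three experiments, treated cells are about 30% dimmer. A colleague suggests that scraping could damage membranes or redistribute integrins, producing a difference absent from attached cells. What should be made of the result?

Let's start with what the cytometer sees: antibody bound to accessible integrin-αv on each intact cell. A 30% drop means less accessible epitope per cell, and cold staining largely stops trafficking while we label it.

Now suppose deoxycholic acid did nothing to surface αv. Could scraping give us this result? Both groups are scraped, so shared damage would affect both and leave the ratio near one. Badly torn cells take up the viability dye and leave our gate. Moving integrins sideways in the membrane changes little, because we measure fluorescence from the whole cell, and scraping involves no protease to clip the epitope.

We would therefore need a selective effect, in which treated cells shed or internalize nearly a third more of their surface αv during a brief harvest, stay dye-impermeable, and do so in all three experiments. That is conceivable, but it asks much more of a few moments of scraping than of two hours of treatment at 37 °C. Preferential loss of bright cells would likewise have to be substantial, and we would expect it to show in the live fractions, recovery or scatter. The isotypes, meanwhile, address changes in nonspecific binding.

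So we should read this as a real reduction of about 30% in accessible surface integrin-αv after deoxycholic acid, with scraping an unlikely explanation. It does not yet tell us whether the protein was internalized, shed or degraded. Measuring total αv and imaging cells fixed while attached would address that next question.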